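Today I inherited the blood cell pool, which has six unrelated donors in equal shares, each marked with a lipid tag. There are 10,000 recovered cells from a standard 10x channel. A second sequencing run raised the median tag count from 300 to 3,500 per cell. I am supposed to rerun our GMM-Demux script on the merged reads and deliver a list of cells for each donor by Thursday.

A quick rerun could throw away good cells as doublets. GMM-Demux, like HTODemux, can lose accuracy once tag depth passes an optimum, even while the shrinking negative count looks like progress. I will make the lists with demux_tags instead.

My independent yardstick is D × (1 − Σp²), with p being each donor's share. The chip gives D of about 8% at this recovery, so I expect 8% × 5/6, or 6.7%, detectable doublets at any depth.

I'll draw 0.1%, 1%, 10% and 50% of the tag reads in triplicate, then run both callers on those and the full set, keeping the barcodes fixed. Doublet calls rising beyond 6.7% would point to overcalling. Support for this effect is limited, so I need to measure its size here.

I'll also score precision and recall against the consensus of several genotype demultiplexers, looking especially for new doublets that contain just one donor. Before sending anything, I must confirm that demux_tags has neither missed doublets nor left too many cells unassigned.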